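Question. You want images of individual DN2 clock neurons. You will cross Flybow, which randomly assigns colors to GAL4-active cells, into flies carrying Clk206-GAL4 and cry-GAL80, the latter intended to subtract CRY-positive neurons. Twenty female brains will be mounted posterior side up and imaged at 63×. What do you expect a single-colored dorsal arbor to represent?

Model answer. The cells' identity is being inferred from a suppression that nobody has measured. Activities described as abolished are often only lowered, so signals can arise from supposedly silent sources. Thus a plant hormone receptor engineered to obey a different chemical still reacts weakly to high doses of the hormone, probably because it continues to bind it.

GAL4 in CRY-positive cells is the supposedly silent source here. Flybow colors whichever cells retain GAL4 activity, so a crisp arbor could be published under the wrong name.

It may represent an s-LNv, a DN1a, a DN2, or several cells sharing a color, and an isolated DN2 may never appear. GAL80 can fail throughout groups expressing its namesake gene, and the first two groups remain labeled in this genotype. Every parent cell type therefore stays a candidate until seen to be silenced.

Identify somata using position and anti-PER. Exclude s-LNvs by their PDF staining and ascending tract, and DN1as by their anterior somata and branches around the calyx. A missing descending fiber does not rule out a DN1a. Assign the separable remainder provisionally to DN2s, then verify its endpoints with narrower drivers.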